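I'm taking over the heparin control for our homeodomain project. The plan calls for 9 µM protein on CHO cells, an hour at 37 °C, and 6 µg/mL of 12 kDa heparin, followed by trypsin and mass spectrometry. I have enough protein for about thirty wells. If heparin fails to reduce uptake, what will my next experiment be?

Before simply doubling the dose, I should consider what kind of inhibitor this is: a string of binding sites, facing a crowd of ligands. A few such strings can round the crowd up into large bodies, which cells may internalise better than they do lone molecules.

I'd have 0.5 µM chains, so eighteen proteins for every three or so sites. Doubling would still leave nine per chain. I could get two apparent failures and write off heparan sulfate without ever having supplied enough competitor.

In this range heparin can raise uptake severalfold, probably because aggregates are endocytosed. Low doses can inhibit too, and labs differ, so arithmetic won't give me the sign. My next experiment will be a series at 0, 6, 12, 36, 110 and 220 µg/mL, in duplicate. Sites balance protein around 36, and 110 gives one chain per protein, where I expect blocking. I'll save some protein for light scattering, alone and at both ends of the series. The remaining wells will test any enhancing dose at 4 °C, beside a cold control, and with 20-residue heparin at 37 °C. An aggregate-driven boost should become inhibition in the first and disappear in the second.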